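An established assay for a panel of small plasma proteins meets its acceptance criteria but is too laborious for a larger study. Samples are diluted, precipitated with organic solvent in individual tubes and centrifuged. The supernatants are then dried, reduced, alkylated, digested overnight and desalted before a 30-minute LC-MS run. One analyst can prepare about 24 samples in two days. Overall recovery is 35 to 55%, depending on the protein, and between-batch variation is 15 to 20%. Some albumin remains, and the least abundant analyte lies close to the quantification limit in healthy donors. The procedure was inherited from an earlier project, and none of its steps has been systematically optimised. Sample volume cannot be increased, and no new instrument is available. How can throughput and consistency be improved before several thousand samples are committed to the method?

Move the existing chemistry into 96-well plates, add internal standards as early as possible, and spend a few weeks optimising before locking the method. One analyst should then manage one or two plates in two days. Consistent recovery matters more than high recovery, except for your weakest analyte.

Start with precipitation, the likeliest source of loss and variation. Spike intact proteins before precipitation, after it and after drying, and peptides before and after desalting, to locate the losses. Then run a small factorial experiment on pooled plasma, varying solvent strength (say 55, 60 and 65% for acetonitrile), dilution and acidification. If the inherited diluent is saline or buffer, include plain water, since added salt can make small proteins precipitate at the acetonitrile strength needed to remove albumin. Not every protein may benefit, so check each one. Choose conditions that tolerate small pipetting errors and give the best signal to noise for the weakest analyte. Residual albumin matters only if it suppresses signal or fouls the column. Prewet tips, fix the time and temperature, and spin plates for about 30 minutes at 3,000 to 4,000 g. Without a plate rotor, use solvent-compatible filter plates or racked tubes.

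Next, remove handling steps. Combine reduction and alkylation using 10 mM TCEP and 40 mM chloroacetamide, and compare digestion for two hours, four hours and overnight, keeping overnight if it suits the working day. Try diluting or partly evaporating the supernatant to below 10% solvent, since dried protein can redissolve unevenly. Desalt in a low-elution-volume plate.

Labelled intact proteins added to plasma correct for the whole process, so prioritise one for the weakest analyte. Labelled peptides are cheaper but miss precipitation and digestion losses. Put calibrators, a common reference plasma and duplicate QCs at three levels on every randomised plate, and reserve single reagent lots.

The instrument then becomes the bottleneck, at 48 injections a day at most. Try a scheduled 10 to 15 minute method, keeping the longer one if sensitivity suffers. Finally, revalidate over at least three plates on different days, aiming for CVs below 15%, and compare about 40 samples with the tube method, including low-concentration donors.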